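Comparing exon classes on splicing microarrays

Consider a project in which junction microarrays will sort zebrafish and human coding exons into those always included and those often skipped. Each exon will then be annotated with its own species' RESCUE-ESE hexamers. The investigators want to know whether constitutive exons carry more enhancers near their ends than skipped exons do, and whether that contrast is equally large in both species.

The array measures inclusion, but the enhancer counts inherit the properties of the lists. About nine-tenths of the zebrafish hexamers are missing from the human list, and these are roughly 40% C and 20% A. Shared hexamers are about half A and poor in C. The zebrafish list also favours amino acids that zebrafish exon ends avoid, even though those ends look much like mammalian ones. Equal treatment of the two species therefore requires more than giving each its own list.

Examine every list before annotation. Count its bases, separating shared from species-specific motifs. Obtain motif-free trends by correlating each amino acid's proportional usage with distance from the boundary over codons 2 to 34. Then rank-correlate these trends with each amino acid's codon overrepresentation in the list. Preference near a boundary gives a negative trend, so an agreeing list gives a negative correlation.

Where a list disagrees, as the zebrafish one does, annotate both species again with a common set, trying the shared hexamers first. Calculate matches per hexamer window in flanks and cores for each exon class. Report both annotations, and regard a species difference that changes between them as unresolved.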